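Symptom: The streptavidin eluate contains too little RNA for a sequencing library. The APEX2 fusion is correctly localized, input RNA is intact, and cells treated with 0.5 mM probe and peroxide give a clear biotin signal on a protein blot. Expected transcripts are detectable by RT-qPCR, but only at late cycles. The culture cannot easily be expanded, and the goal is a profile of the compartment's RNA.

Cause: RNA recovery is limited by probe concentration at 0.5 mM, even when proteins label well. Additional PCR cycles cannot restore molecules that were never captured.

Remedy: Repeat with biotin-aniline at 5 mM in the medium for half an hour at 37°C. A 10-second exposure to 1 mM peroxide is enough. Stop the reaction with three changes of 10 mM ascorbate, 10 mM azide and 5 mM Trolox, then isolate RNA without delay for DNase digestion and pulldown. The concentrated probe has little toxicity on its own, although the full reaction is damaging.

Caution: Tenfold more biotin-phenol also boosts the eluate, but it brings substantially more RNA from the wrong places. Its impressive protein signal is no reason to choose it.

Verification: Process 0.5 and 5 mM biotin-aniline samples together, and normalize each eluate to its input by RT-qPCR. The fix has worked if more target is recovered with no drop in its enrichment over a distant RNA. This guidance rests on HEK293T cells, and your best dose may differ.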